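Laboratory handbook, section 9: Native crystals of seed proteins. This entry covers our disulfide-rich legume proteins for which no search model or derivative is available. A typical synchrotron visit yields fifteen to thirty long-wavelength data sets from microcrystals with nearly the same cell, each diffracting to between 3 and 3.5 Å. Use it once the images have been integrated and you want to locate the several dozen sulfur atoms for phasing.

Merge everything with phenix.scale_and_merge before discarding crystals or booking another visit.

1. Load consistently indexed, unmerged files with Friedel mates separate. Local scaling and anomalous weighting preserve the roughly 1% differences that routine scaling can obscure.
2. Set minimum_datafile_fraction below your smallest-to-largest observation ratio, because short sweeps are otherwise dropped.
3. Compare anomalous statistics with another program's merge, since the advantage is only thinly documented.
4. If signal remains weak, add long, low-dose sweeps. Work toward multiplicity in the hundreds and I/σ well past 100, because merely respectable values can fail.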